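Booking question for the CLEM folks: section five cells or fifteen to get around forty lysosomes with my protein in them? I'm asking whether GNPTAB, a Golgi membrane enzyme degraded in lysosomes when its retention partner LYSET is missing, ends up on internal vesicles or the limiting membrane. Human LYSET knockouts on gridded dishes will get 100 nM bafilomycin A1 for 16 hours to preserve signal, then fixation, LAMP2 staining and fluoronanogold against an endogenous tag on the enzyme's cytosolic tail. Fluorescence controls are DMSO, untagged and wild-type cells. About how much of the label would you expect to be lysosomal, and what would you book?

A GNPTAB molecule that reached a lysosome before the drug arrived has probably already been destroyed. In these knockouts, then, much of the label at fixation will belong to molecules made during the sixteen hours of bafilomycin. What journey do they take?

Each leaves the ER and enters a Golgi whose proton pump is also inhibited. If it moves on, it meets neutralised endosomes, where maturation, internal vesicle formation and delivery to lysosomes can all be impaired. It may survive because it is stranded on the way. Brighter signal therefore need not mean more lysosomal signal, and LAMP2 can itself accumulate in stalled compartments.

Suppose it does reach a LAMP2-positive vacuole. Gold on the limiting membrane could mark its normal destination or an interrupted inward sorting step. Would the controls distinguish these? Untagged cells establish specificity and wild-type cells establish LYSET dependence, but DMSO knockouts lose the very protein needed for comparison. Sectioning more cells would only measure the ambiguity more precisely.

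After fixation, the probe must find the tail. On the limiting membrane it faces the cytosol, whereas in an internal vesicle it lies behind two membranes. Gentle permeabilisation therefore risks favouring the same answer as the drug.

I would not assume most label is lysosomal. It could well be a minority, and these facts support no reliable percentage.

Hold the booking for one fluorescence pilot, using leupeptin, E-64d and pepstatin to preserve the protein without collapsing pH gradients, and comparing your intended permeabilisation with a thorough one. Count tagged, LAMP2-positive organelles per cell. If both preparations give similar signal and a few dozen per cell, book five protease-inhibited cells, since sections will capture only some and you need eight from each. If they give nearer ten, book fifteen. If signal depends on thorough permeabilisation, book on-section labelling instead, and if neither gives signal, do not section yet.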